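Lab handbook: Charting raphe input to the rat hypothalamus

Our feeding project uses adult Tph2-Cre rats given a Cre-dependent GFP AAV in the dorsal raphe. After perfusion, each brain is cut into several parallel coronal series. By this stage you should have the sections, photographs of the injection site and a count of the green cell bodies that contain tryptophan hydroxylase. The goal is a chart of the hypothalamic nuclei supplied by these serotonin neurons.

Cre-dependent vectors, FLEX included, can express in cells without Cre, so some green axons may be non-serotonergic even when the injection site looks good. In mice, allow for roughly one in a hundred to one in ten ascending axons. That estimate rests mainly on lox-stop-lox vectors and may not hold in rats, so measure it here.

1. Set aside a series covering the raphe and all targets, because each field needs its own confirmation.
2. Incubate for 48 hours at 4°C in chicken anti-GFP (1:1,000), goat anti-serotonin transporter (SERT, 1:5,000) and rabbit anti-serotonin (1:5,000), diluted in PBS with 0.2% gelatin and 0.25% Triton. Follow with spectrally distinct donkey secondaries (1:200) for two hours at room temperature. These are mouse conditions, so titrate until fine axons show clearly.
3. Stain the neighboring series for GFP with nickel-enhanced DAB to reveal faint fibers. Winding, beaded axons mark candidate terminal fields, while straight, smooth ones are passing through.
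4. Collect confocal stacks of every candidate in the fluorescent series (63×/1.4 objective, one Airy unit). **Chart a field only if SERT or serotonin runs along its GFP axons through consecutive planes.** This step matters most, because it identifies the axons themselves and excludes chance crossings.
5. Divide colabeled GFP axon length by total GFP axon length for each region and rat, since leak varies between animals.
6. Record GFP-only fibers as unconfirmed, since real serotonin axons can stain faintly. Nearby GFP-negative serotonin axons at the same depth show whether staining worked.
7. Examine the same nuclei in injected Cre-negative rats to see where leak appears.
8. Assign the source from labeled cell bodies, because virus travels beyond co-injected beads and varicosity shape is an unreliable guide.

Do not extend this procedure to pups under about two weeks old, when neurons outside the raphe also express SERT.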